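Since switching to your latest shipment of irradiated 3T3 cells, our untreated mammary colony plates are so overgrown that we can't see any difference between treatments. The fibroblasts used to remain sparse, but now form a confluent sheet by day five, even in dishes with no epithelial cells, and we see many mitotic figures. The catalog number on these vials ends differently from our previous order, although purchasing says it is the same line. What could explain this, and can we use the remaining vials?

Most likely you received nonirradiated cells. Mitoses and confluence in feeder-only dishes mean they aren't arrested, and the suffix may distinguish growing stock from irradiated stock of the same line. Failed irradiation is the other possibility. Send the supplier both catalog numbers and the lot number, and request the irradiation certificate and a replacement.

Don't use the vials as they are, and repeat the affected experiments, since overgrowth could have hidden treatment effects.

If they are untreated stock, you can expand them and irradiate at about 50 Gy, or give mitomycin C at 10 µg/mL for two hours and wash at least three times. Otherwise, replace them.

Before committing epithelial cells, count feeder-only dishes on days one and seven, alongside the old lot if available. Numbers should stay flat or fall.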